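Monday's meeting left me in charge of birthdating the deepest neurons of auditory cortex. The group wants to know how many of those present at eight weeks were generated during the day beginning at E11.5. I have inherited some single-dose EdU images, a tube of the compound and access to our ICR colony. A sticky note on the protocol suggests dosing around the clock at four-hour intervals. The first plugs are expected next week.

First I must pick a schedule that lets the pups live, and for this day that means four intraperitoneal injections of 15 mg/kg, six hours apart. With plug-day noon as E0.5, I will come in at noon on E11.5, six that evening, midnight and six the next morning. Each dam receives 60 mg/kg altogether.

I see the appeal of the sticky note, because tighter spacing leaves less room for an S phase to slip by. But six such doses in this window are likely to leave me with stillborn or abandoned litters and practically no adults. They are usable from E10.5 to E11.5, at the price of around four pups in ten, so success on one day tells me little about the next. If the group wants that earlier day too, it gets its own dams.

I will stay with ICR mothers and bring in any transgene through the father. Before committing the colony, I will follow a few litters through birth and nursing and log every loss. I have no dependable survival figure for four doses, so this pilot has to supply one. If it goes badly, I will inject less often and fewer times. Halving the dose while keeping frequent injections would be a guess, as drug toxicity and handling stress have not been disentangled.

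Only then do I assess the labeling. Newborns should show something like five times the density of labeled subplate neurons seen in a single-injection control. At eight weeks, I will outline layer 6b as the 50 µm strip over the white matter, count its NeuN-positive cells, and report the proportion that also contain EdU. I will sample from front to back and avoid extending an auditory estimate to the entire cortex.

My report will not claim complete capture. Some cells may escape between doses, while others inherit label from progenitors that kept dividing.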